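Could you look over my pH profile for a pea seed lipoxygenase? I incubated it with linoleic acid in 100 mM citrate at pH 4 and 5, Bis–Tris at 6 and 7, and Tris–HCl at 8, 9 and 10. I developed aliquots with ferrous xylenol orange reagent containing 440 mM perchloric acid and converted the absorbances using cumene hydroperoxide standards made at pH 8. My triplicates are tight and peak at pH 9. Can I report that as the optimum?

Not yet, because the peak could come from the color reaction. Despite all that acid, the sample's buffer and pH affect the response. In Tris–HCl, a given amount of hydroperoxide can produce about twice the signal at pH 10 as at pH 8, so your curve probably inflates the alkaline points. All three replicates would share that error.

1. Make seven standard series with blanks, one for each buffer and pH, from the 100 mM batches used for the reactions.
2. Add 150 µL of fresh reagent to 30 µL of each standard, repeat reaction and no-enzyme control. Read at 570 nm after 15 minutes at room temperature.
3. Fit each series separately over its linear range, which ends near 100 µM.
4. Calculate concentration as (sample absorbance − control absorbance) / slope for that buffer and pH. Then recompute the rates and locate the peak.

Evidence for the effect's size is limited and rests on cumene hydroperoxide, so also check that a known amount of linoleic hydroperoxide reads alike in all seven solutions after conversion.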